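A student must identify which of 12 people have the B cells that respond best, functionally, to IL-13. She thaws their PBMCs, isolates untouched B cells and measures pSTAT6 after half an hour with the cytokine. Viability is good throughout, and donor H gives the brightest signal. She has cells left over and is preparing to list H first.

**1. Why might H not belong first?**

Some donors abundantly express a truncated IL-13Rα1 that triggers pSTAT6 yet suppresses subsequent responses.

**2. What should determine the order?**

She should culture cells for a day with and without 20 ng/mL IL-13, then rank on the treated minus untreated percentage of live B cells bearing CD23. Phosphorylation becomes supporting evidence.

**3. What if H barely induces CD23?**

H ranks low. Evidence for the isoform explanation is limited, so she should repeat the assay and measure both receptor transcripts at the CD23 harvest.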